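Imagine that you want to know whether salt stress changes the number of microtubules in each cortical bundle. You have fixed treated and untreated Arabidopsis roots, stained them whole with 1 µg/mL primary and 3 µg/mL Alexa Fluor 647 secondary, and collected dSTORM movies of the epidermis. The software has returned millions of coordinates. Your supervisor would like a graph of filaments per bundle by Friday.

Most people would draw a line across each bundle and count peaks, but that assumes each coordinate represents one well-located molecule. At this staining level, it may not. Neighboring dyes emit together, and the software places a point between them. Meanwhile, getting light past the wall excites dye deeper in the root, burying faint events. The densest bundles suffer most, so your error follows the very thing you are measuring.

Your graph therefore begins at the staining bench. Hold the primary steady and bring the secondary down through 0.4, 0.1, 0.04 and 0.02 µg/mL. Image each identically, estimate precision with background included, and take the best condition in which filaments still run without gaps. Expect to land near 0.04-0.1. Go too low and you will undercount again, because stretches go unlabeled.

Laboratories disagree about how well this works, so test it in both treatment groups. Lone microtubules should measure about 50-60 nm across. Only then should you count peaks, remembering that filaments closer than roughly 70 nm may still merge.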